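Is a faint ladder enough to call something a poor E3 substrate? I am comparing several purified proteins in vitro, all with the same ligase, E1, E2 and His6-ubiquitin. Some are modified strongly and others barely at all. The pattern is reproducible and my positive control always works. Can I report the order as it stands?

Most people standardise the mix and trust a positive control, but that misses reagent effects that differ between substrates. Ubiquitin's His6 tag can sharply reduce modification of one protein without affecting another.

Retest your weak proteins beside a strong one, using equal concentrations of tagged and untagged ubiquitin under otherwise identical conditions. Selective improvement means the comparison was biased. Base your reported order on initial ligase-dependent conversion rates with untagged ubiquitin, detected using substrate antibodies. Little evidence exists on how often this happens, so check directly. Your ligase-dependent positives remain valid.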